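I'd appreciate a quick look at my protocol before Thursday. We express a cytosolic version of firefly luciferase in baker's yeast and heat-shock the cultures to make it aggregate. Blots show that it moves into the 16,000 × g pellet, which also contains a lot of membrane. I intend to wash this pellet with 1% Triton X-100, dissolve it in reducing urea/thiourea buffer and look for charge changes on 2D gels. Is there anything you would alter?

Your plan is reasonable, including the wash. Triton becomes a concern when disulfide-linked aggregates are held in a membrane by their own transmembrane segments. Removing the lipid can then produce larger aggregates that resist focusing buffer. Your luciferase is cytosolic and has no membrane anchor. The membranes simply sediment with it, and detergent is a sensible way to reduce that background.

Clear unbroken cells at 800 × g for 5 minutes and collect the aggregates as you do now. Resuspend them in cold lysis buffer containing 1% Triton, spin again, and rinse once without detergent. Drain well to limit salt carryover.

Dissolve the pellet for an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Avoid heating, because carbamylation in hot urea creates artificial charge variants. Clarify, add ampholytes to 0.5% and focus.

As with any new extraction, blot equal proportions of the extract and the SDS-dissolved residue once to confirm recovery. Use total lysate from unheated cells as your reference pattern.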